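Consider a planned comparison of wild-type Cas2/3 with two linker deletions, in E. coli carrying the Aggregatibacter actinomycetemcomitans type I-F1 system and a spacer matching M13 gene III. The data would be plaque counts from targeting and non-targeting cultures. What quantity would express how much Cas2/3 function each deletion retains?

Plaque suppression here includes protection from Cascade binding alone, so targeting versus non-targeting counts cannot isolate Cas2/3. Multicopy plasmid transformation provides room to measure it, because Cascade interferes partially while efficient interference requires both components.

Define I as non-target divided by target pUC19 colonies per microgram. Let B be its value for Cascade plus empty vector, and W its value with wild-type Cas2/3. A deletion contributes the factor I/B, so its relative score is log(I/B)/log(W/B).

Measure matched triplicates, require W to exceed B well beyond scatter, and credit only deletions scoring clearly above zero.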